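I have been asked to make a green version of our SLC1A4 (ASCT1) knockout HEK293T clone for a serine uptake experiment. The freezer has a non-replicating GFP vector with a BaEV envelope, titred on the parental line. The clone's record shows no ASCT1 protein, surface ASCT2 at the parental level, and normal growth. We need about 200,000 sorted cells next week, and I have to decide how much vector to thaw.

Normally I would dose from the parental titre with a small margin, which fails when the target has lost the receptor that produced that titre. For BaEV, that receptor is ASCT2. Human cells left with only ASCT1 can be around a thousandfold harder to transduce, even though they fuse well. But my clone has lost ASCT1 and still carries its normal ASCT2, so the main route in is intact and the titre should carry over. I will thaw enough for our usual multiplicity of infection of 3, transduce, and sort as planned.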